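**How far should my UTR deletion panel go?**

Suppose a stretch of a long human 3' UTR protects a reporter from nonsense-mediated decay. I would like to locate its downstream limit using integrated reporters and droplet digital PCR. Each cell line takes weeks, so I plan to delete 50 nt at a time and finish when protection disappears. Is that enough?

**Best answer:** Protection lost through trimming can come back with more trimming. A retroviral stability element does this in chicken cells, where stopping early would make unnecessary RNA look essential. Whether human UTRs do so is an open question, so test yours. Go two or three deletions past the loss, with one eliminating the neighbouring predicted fold completely. Measure replicates against full-length and no-element lines. Your shortest protective fragment defines the limit at that position, though you should include its flanks if you transplant it. Build those extra lines in parallel now.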